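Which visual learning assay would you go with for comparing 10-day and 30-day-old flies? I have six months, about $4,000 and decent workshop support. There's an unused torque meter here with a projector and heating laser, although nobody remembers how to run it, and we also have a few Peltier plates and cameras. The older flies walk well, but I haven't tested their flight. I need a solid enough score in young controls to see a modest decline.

I'd build a walking visual place learning arena, based on Ofstad, Zuker and Reiser (2011). Young flies learn it strongly, and you know your old ones walk. Reviving the torque meter could take months, for scores around 0.3 that may be confounded by poorer flight.

Make an arena about 20 cm across with a 36°C floor and four switchable Peltier spots, one at 25°C at a time. Add a heated rim, a slippery coated glass lid, infrared tracking and an LED panorama of vertical, horizontal and diagonal bars. Run about 15 flies through ten five-minute trials, moving the cool spot and panorama together, then score quadrant preference in a one-minute probe with no refuge. Check floor uniformity with a thermal camera, since flies will follow gradients.

Allow two months and roughly $3,000 for building, then a month for piloting. Start with 12 to 15 groups per age, adjusting for the pilot variance and counting each group as one replicate. Interleave ages, measure walking speed and heat avoidance, and include a control with the panorama uncoupled from the spot. Start staggered aging cohorts during the build.

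If young flies aren't learning by month three, switch to blue versus green conditioning with sugar, which is simpler but gives smaller scores. I'd choose the torque meter only if an experienced user can train you and your old flies manage 20 minutes of tethered flight.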